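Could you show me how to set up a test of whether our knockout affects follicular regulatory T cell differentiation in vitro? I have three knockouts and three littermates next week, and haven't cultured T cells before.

Activate naive CD4 cells with TGF-beta, which induces both FoxP3 and CXCR5, giving Tfr-like cells in one culture. Yields may vary between labs, so rehearse with a wild-type mouse before using your knockouts.

Coat a flat-bottomed 96-well plate overnight at 4°C with anti-CD3 and anti-CD28, each at 2 µg/ml in PBS, then wash. Isolate splenic cells with a naive CD4 kit, keeping each mouse separate. Seed 40,000 per well in 200 µl RPMI with 10% serum, glutamine and 50 µM 2-mercaptoethanol. Add 5 ng/ml TGF-beta and 10 µg/ml each of anti-IFN-gamma and anti-IL-4 immediately, since late TGF-beta gives little CXCR5. The cells' own IL-2 is enough. Extra IL-2 suppresses CXCR5, while anti-IL-2 or IL-6 plus IL-21 erodes FoxP3. To anchor your gates, include control wells without TGF-beta, with 100 U/ml IL-2, and with IL-6 and IL-21 at 20 ng/ml each.

After 3.5 days, stain with a viability dye and for CD4, CXCR5 and PD-1, then use a transcription factor fixation kit for FoxP3 and Bcl6. Report the percentage and number of CXCR5 and FoxP3 double-positives, checking that they are high for PD-1 and Bcl6. Record single-positives too, to see which marker the knockout affects. Practise on spare Peyer's patches first, with fluorescence-minus-one controls, because CXCR5 staining is fiddly.

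Natural Tfr arise mostly from existing Tregs and depend on dendritic cell and B cell signals, so follow up in vivo. If your animal protocol covers it, give mice 100 µg NP-KLH in alum intraperitoneally and take spleens seven or eight days later. Stain about two million cells as above, adding CD19. Tfr are the live CD4-positive, CD19-negative cells that are high for CXCR5 and PD-1 and express FoxP3. Report their absolute number and percentage of Tregs, with Tfh alongside.

Either way, match for sex, process both genotypes together and count each mouse as one replicate. Three per group will reveal only a large effect, so plan a second cohort. If you see a difference, mixed bone marrow chimeras can show whether it is intrinsic to the Tregs.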